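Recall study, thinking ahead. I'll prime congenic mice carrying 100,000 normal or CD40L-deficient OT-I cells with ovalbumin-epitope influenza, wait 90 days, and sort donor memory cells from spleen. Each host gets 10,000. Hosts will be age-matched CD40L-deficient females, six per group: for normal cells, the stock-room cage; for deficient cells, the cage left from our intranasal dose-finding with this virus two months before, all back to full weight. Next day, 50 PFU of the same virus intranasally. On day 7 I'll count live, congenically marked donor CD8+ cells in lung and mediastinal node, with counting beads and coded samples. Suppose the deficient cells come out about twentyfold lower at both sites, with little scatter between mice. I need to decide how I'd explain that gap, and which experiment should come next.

My count reflects how many donor cells engrafted, met antigen, divided and survived to day 7. It will fall if the cells are defective, but also if there is little antigen to drive them. So I need to ask whether both groups of hosts experience the same infection.

They don't. The stock-room mice are naive, while the dose-finding mice met this very virus two months ago, and regaining weight doesn't erase immunity. Could their CD40L deficiency make that irrelevant? It cripples germinal centres and weakens memory, but still allows some T-independent antibody and virus-specific CD8 cells, including cells against the same ovalbumin epitope. Those should curtail a 50 PFU challenge and compete with just 10,000 transferred cells. Since recall expansion runs to hundreds of times or more, losing much of the stimulus could easily cost twentyfold, in both node and lung.

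If CD40L on the donor cells made no difference at all, I could therefore see exactly this result. Tight scatter doesn't reassure me, because every mouse in the low group shares the exposure. Beads and coded samples only ensure that I measure the confounded difference accurately.

I also wonder whether the deficient memory cells engraft less well. They might, but equal numbers of live sorted cells challenged the next day would need an enormous early loss to explain this, so that is a much weaker candidate.

I would attribute the gap most probably to pre-existing host immunity, with any CD40L contribution unresolved. The next experiment, or preferably the replacement for this one, is the same transfer into uniformly naive CD40L-deficient hosts, randomised across cages, with lung viral titres in extra mice around day 3. If the old cage is still available, normal cells given to exposed and naive hosts would test the explanation directly. I would pursue a CD40L mechanism only if the gap persists in naive hosts.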